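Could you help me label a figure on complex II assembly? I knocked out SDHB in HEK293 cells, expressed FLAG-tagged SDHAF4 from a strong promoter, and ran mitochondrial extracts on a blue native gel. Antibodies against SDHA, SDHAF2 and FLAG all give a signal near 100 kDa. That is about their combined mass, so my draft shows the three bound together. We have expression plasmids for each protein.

Separate species can stop at one gel position. Disordered SDHAF4 can self-oligomerize near 100 kDa and shift its SDHA complexes toward 150 kDa, so addition misleads.

Run each purified protein alone, serially diluted, beside your extract and cold, verified SDHA–SDHAF2, SDHA–SDHAF4 and ternary standards. Blot whole lanes for all three. If the SDHAF4 complexes run high, label your band as probable SDHA–SDHAF2, possibly with free SDHA, and draw SDHAF4 oligomers separately. Membrane candidates would need matched detergent and lipid before exclusion. Reported positions conflict, so check yours.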